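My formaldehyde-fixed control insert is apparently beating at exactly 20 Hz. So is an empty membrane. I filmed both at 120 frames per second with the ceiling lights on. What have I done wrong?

You're almost certainly measuring the ceiling lights. On 50 Hz mains they flicker at 100 Hz, and filming that at 120 frames per second produces a false signal at the 20 Hz difference, which is called aliasing.

1. Refilm the empty membrane with the room lights off and the stage shielded. If the peak disappears, that's your fix.

2. If it persists, film at 130 frames per second. A 100 Hz flicker will move to 30 Hz, making the microscope lamp the likely source. Use a stable DC supply, or run a dimmable LED at full power with neutral density filters.

3. If it stays at 20 Hz at both frame rates, look for vibration. Switch off nearby fans and pumps one at a time, or use an isolation table.

If you can't remove the flicker, use a 10 ms exposure at 100 frames per second or just under, so that each frame averages one whole flicker cycle. That's adequate for frequency, though too blurry for beat pattern.

Recheck any live recordings made under the same lighting, since both mean frequency and active area may be inflated. You can often rescue them by excluding a narrow band around 20 Hz, provided the real peak is well separated. Keep that fixed insert and film it each session to set your noise threshold.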